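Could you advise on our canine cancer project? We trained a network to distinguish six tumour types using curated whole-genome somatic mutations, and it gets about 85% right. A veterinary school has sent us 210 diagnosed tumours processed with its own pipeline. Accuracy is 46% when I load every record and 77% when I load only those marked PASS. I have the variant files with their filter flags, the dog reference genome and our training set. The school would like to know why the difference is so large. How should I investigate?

Start by searching for one recurring kind of false call, and test how much accuracy returns when you remove only that kind.

Blaming general noise can miss the main cause. Scattered errors tend to leave a tumour's pattern recognisable, whereas an artefact that appears in the same context in every dog probably pushes predictions in a consistent direction. Deleting it can recover most of the loss, perhaps four-fifths, with every other failed call still present. That figure rests on narrow evidence from human genomes, so measure it in your dogs.

1. Reserve some tumours of each type for confirmation. Score the rest with all records and with PASS records, using the same frozen network. Average several runs if it samples mutations.
2. Within each tumour type, build 96-class trinucleotide spectra for failed calls, passing calls and training mutations. Rank classes by their excess among failed calls. Favour those inflated in unrelated cancers, such as lymphoma and osteosarcoma.
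3. Look up the surroundings of the leading classes in the dog reference, especially runs of a single base.
4. Delete one candidate at a time, using flags or repeat context to protect real mutations of the same class, and rescore. Divide the accuracy gained by the difference between PASS and all-record accuracy. This is the share recovered.
5. Repeat the best deletion in the reserved dogs, and compare it with deleting equally many failed calls from other classes. If no candidate stands out, delete candidates cumulatively.

Send the school the share recovered along with that control. Keep full filtering for actual predictions, since a targeted deletion is only a partial repair and a different architecture may suffer too. Investigate the step from 77% to 85% separately, because it may reflect their caller or the biology of their cases.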